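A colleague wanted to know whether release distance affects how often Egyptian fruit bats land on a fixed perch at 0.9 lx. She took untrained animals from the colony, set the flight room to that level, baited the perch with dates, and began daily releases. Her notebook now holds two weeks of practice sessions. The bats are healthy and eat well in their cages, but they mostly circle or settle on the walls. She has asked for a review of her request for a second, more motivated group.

Light that is sufficient for an Egyptian fruit bat to return to a known perch can be insufficient for it to learn where that perch is. Sight probably supplies the layout, and memory then guides dim flights. These animals have never seen the room well lit, so their behavior says little about motivation, and replacements could easily stall too.

She should change the lighting before requesting animals. With the room at about 28 lx and the perch in its final position, she should let the present group find the dates, then practice from assorted release points until each bat scores 80% on two consecutive days. She should then return to 0.9 lx without rearranging anything and train to that mark again, accepting landings after repeated passes. The distance comparison starts after this second qualification, when she can expect roughly four landings in five.

Lighting is the likeliest cause, but the evidence is modest, and longer dim training might eventually work. Seeing whether these same bats improve in the light and stay reliable after dimming will give her a practical check.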